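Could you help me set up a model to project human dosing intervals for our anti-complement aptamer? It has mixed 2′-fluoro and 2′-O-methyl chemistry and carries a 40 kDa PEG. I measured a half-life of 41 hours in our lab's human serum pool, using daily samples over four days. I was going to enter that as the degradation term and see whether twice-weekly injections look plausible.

First find out how far that 41 hours travels. It describes your pool, and another human serum could give a value more than tenfold different, taking your degradation term with it.

Begin by sourcing at least three individual human sera that have not been heat-inactivated, plus serum from your pharmacokinetic species. Run pegaptanib, PEGylated like your molecule, beside it in each, at equal concentration and serum fraction at 37 °C. Quench the zero before adding aptamer, start sampling at five minutes, and space later points to bracket each half-life. Daily samples would miss fast decay.

Next, fit the intact fraction from denaturing gels to exp(−kt). Tabulate 0.693/k and the candidate-to-pegaptanib half-life ratio per serum. Matching pegaptanib in reactive serum, with adequate survival elsewhere and retained binding, provisionally supports continuing, although an eye drug cannot establish systemic suitability.

Then model each serum's k as a separate scenario. So few donors cannot tell you how common fast degradation is. Measure clearance in vivo, including the renal contribution, before committing to twice-weekly dosing.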